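A hasty reader would expect collagen IV to fade from a mass spectrum once collagenase has dissolved the tissue, since routine searches miss the resulting fragments. Yet it remains among the strongest signals from basement membranes, the sheets that support tissues, probably because its end domains resist the enzyme and yield easily detected peptides.

Alkali invites a similar mistake. It separates DNA strands, while a common sequencing preparation needs them paired. Nevertheless, some alkaline extracts of tuberculosis cultures sequence well after clean-up. Enough DNA survives or re-forms, though nobody knows how.

In both cases, damage to the whole is a poor guide to whether enough remains for a measurement.

**Worked case**

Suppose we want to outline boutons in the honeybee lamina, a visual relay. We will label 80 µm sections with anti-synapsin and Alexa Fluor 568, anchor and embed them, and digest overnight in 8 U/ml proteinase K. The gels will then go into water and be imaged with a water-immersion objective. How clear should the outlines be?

Here too a destructive treatment is taken to end a sample's usefulness, in this case for labelling. Proteinase K corresponds to the collagenase or alkali, and anchored protein fragments to the material that stays detectable. The match has a limit, because these fragments give no new signal until they receive fresh label.

As planned, the outlines may well be dim. Gelation and digestion remove fluorescence, and 3.3-fold expansion spreads the remainder through 36 times the volume. We might wrongly decide that these boutons cannot be outlined.

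Digested honeybee sections can still bind antibodies, and a second round can improve the signal substantially, by an amount that cannot be predicted. Surviving epitopes may become more accessible, or fresh secondary may recognise retained primary fragments. Rinse away the protease with PBS, apply anti-synapsin at 1:50, wash, and apply secondary at 1:250. Give each antibody two days at 4 °C, then wash and expand.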